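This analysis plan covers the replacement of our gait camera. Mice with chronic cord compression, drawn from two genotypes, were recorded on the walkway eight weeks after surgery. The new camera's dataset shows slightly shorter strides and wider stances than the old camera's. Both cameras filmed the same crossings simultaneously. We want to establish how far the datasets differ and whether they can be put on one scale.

Pair the two readings of each crossing and subtract old from new. Average these differences within each mouse, plot them against the corresponding means, and report the bias with limits of agreement at 1.96 standard deviations on either side.

Short, wide steps can reflect guarding when one group of animals is more sensitive to pain than another, and sensory and swimming tests are then needed. Here both datasets contain the very same steps, so any pain affects them identically. We will treat the offset as instrumental and calibrate against a ruled grid.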